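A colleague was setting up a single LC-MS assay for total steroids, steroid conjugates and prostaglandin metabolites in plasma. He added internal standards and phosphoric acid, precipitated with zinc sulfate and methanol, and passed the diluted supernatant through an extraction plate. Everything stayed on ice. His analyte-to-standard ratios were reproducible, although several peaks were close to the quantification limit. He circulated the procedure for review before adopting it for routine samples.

Steady ratios do not demonstrate good recovery, because an analyte and its standard can disappear together. Protein takes bound compounds with it as it precipitates. Phosphoric acid seems a sensible way to release them, yet it can reduce recovery. He should omit it and digest with proteinase K before precipitating, which probably leaves less analyte trapped. These analytes generally tolerate the short warming involved.

For 250 µL of EDTA plasma, he should mix in the standards for 5 minutes at 4 °C, then add 5 µL of 20 mg/mL proteinase K and 5 µL of 0.25 M calcium chloride. This gives about 0.4 mg/mL enzyme and 5 mM calcium. Digestion takes 15 minutes at 37 °C with vigorous shaking.

Next come 125 µL of 0.1 M zinc sulfate and 250 µL of cold methanol, followed by 10 minutes of shaking and 10 minutes at 3,200 × g, all at 4 °C. Precipitation remains necessary to protect the column. Diluting 375 µL of supernatant with 225 µL of water gives roughly 25% methanol, which can go straight onto 10 mg of conditioned HLB. He should wash with water, wash with 5% acetonitrile and elute with acetonitrile, using 500 µL each time.

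Support for this change is narrow, so he should prepare aliquots with and without enzyme at three spike concentrations. Using equal spikes and raw areas, recovery is 100 × A/(B × f). Here A is the area with spiking before preparation, B is the area with spiking afterwards, and f is the supernatant fraction taken, about 375/635.

Because spikes may not bind like native hormone, he should also examine endogenous yields in ordinary and pregnancy plasma and vary the incubation to find a plateau. An enzyme blank and reference plasma complete the validation. Any parent prostaglandins added later will need their own stability checks at 37 °C.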